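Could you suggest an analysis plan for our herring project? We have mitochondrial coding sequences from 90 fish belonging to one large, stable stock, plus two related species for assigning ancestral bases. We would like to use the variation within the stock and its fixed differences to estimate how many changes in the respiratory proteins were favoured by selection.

Because these genes don't recombine, sweeps can fix slightly harmful neighbours. Nearly fixed variants expose that leakage, so the conventional 15–75% window risks overstating adaptation.

Start by calculating R = replacement polymorphisms/(silent polymorphisms + 1) by derived frequency. If R drops clearly from below 15% to 15–75%, and sweeps occur, assume hitchhiking and use everything unfixed from 15% up. Stay with 15–75% if rival beneficial haplotypes dominate. If background selection dominates, both choices may undershoot severely.

Then subtract R(window) × silent divergence from replacement divergence, and present both windows.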